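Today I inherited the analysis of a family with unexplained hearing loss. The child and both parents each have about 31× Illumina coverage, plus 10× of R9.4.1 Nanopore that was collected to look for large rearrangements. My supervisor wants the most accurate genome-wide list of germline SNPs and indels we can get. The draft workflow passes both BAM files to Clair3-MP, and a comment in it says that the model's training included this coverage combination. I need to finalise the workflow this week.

My first thought was that the model would simply discount bad reads, but having seen this mixture in training does not protect it. The Illumina evidence is already clean. Ten Nanopore reads that disagree about a homopolymer's length will only make it ambiguous, and the few difficult regions they rescue are unlikely to repay that. I should expect roughly triple the error, with indels hit hardest.

So I am changing the default to Illumina-only calling. I would restore the second input if someone's short reads fell under about 15×. Topping up Nanopore to about 30× could also justify it for SNPs and duplicated genes, though I would still prefer Illumina for genome-wide indels.

Labs do not all agree on this, so I need my own evidence. I will reduce a reference sample outside the training set to 31× and 10×, then call each platform separately and both together. I will score SNPs and indels apart, overall and in repeats and duplications. Joint calling returns only if (1 − joint F1)/(1 − best solo F1) is under one for our variants.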